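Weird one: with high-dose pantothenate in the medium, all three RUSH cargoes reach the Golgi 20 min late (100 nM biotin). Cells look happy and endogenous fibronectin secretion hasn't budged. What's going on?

My best bet is that pantothenate is competing with biotin for entry into the cells. Both use the sodium-dependent multivitamin transporter, SMVT (SLC5A6), and at 100 nM biotin you depend heavily on that route. Slower uptake means it takes longer to accumulate enough biotin to release cargo from the streptavidin hook. That would delay all three reporters alike while sparing fibronectin, which needs no release step.

The quickest test is a biotin titration with and without the extra pantothenate, using 100 nM, 1 µM and the usual RUSH dose of 40 µM. One cargo will do. If the delay shrinks or disappears as biotin rises, the problem is release, and you can simply use 40 µM from now on. If a small lag remains with very high pantothenate, try 100 µM. Add the biotin as a prewarmed 2x solution so that mixing doesn't blur time zero.

Timing gives you a second check. Add pantothenate only at the moment of release in one dish, and in another, pretreat as usual but wash it out just beforehand. Competition should appear immediately and largely vanish on washout, whereas a metabolic effect through coenzyme A should take time to develop and to fade. Your existing movies may help too, since a later start followed by a fairly normal rise in Golgi signal favours delayed release, though limited uptake can also flatten the curve.

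If you need low biotin for partial release, keep pantothenate identical across conditions during the release step, remembering that ordinary medium already contains some.

Should the delay survive both high biotin and washout, check the medium's pH and osmolarity, and include a matched calcium control if you're adding millimolar amounts of the calcium salt. Then test a biotin-independent cargo, such as temperature-sensitive VSVG, before calling it a trafficking effect, because bulk fibronectin secretion could easily hide a 20 minute lag.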